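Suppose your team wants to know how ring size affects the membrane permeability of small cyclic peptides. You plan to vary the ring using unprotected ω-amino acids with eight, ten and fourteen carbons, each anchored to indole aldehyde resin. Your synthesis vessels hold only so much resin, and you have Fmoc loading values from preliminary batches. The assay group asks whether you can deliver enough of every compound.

Your ceiling is resin mass times loading, so improve the loading before you promise anything. These linkers dissolve poorly in the usual solvents, which is why we do the reductive amination in 3:2 acetic acid/methanol. Now, which drying agent goes with acid? Many of you will say trimethyl orthoformate. Choose 3 Å molecular sieves instead, and expect around three times as much linker per gram.

For 150 mg of resin, dissolve twenty equivalents of linker in 7.5 mL of acetic acid. Add it to the resin with 5 mL of dry methanol and a full five grams of sieves. Shake for eighteen hours at 37 °C. Separate the suspension from the sieves, then give it thirty equivalents of sodium cyanoborohydride in 2.5 mL of dry methanol for eighteen hours at room temperature. Vent it in the hood, because you make hydrogen and possibly HCN, and segregate the cyanide waste.

Wash, dry, install Fmoc and assay every batch, since that factor of three has little evidence behind it. Divide your scale by each loading to get the resin mass. Finally, test the cyclization, because well-loaded resin doesn't guarantee a closed ring.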